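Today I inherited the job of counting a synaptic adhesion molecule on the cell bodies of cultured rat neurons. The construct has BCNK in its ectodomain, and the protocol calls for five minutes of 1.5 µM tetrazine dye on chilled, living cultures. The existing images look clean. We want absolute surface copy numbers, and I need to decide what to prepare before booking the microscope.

I can't get the labeled fraction from solution kinetics. On cells, I expect a brief burst, then a trickle, reaching perhaps a fifth. Waiting or warming buys little, and stronger dye could hurt my neurons. Findings elsewhere conflict, so I must check here.

I'll add cytoplasmic eGFP and calibrate its molecular brightness, and that of BCNK-reacted dye, by correlation spectroscopy. Membrane counts divided by dwell time and brightness give molecule numbers. The eGFP number divided by 0.8 is my total, and the dye number over that total is my labeled fraction.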